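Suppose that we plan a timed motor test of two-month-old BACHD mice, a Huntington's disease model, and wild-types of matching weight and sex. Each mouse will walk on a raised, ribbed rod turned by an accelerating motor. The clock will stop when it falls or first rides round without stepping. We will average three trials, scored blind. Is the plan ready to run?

Seconds are standing in for skill, which invites the question of what else could earn a good time. Any unrelated trait that improves a score will flatter the group possessing it. On poles and beams, impaired BACHD mice can finish ahead of controls, possibly by sliding or hurrying to escape. Reports conflict, so users of those tests should check the direction locally and count errors.

That reversal, however, requires a finish that the animal can reach early. Here the motor dictates the pace, and the score is how long the mouse keeps up. Sliding off or failing to keep step ends the trial, so loss of control cannot pass for success.

This is an ordinary rotarod test, and it is ready. Average the three trials as planned, and read shorter times as poorer performance.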